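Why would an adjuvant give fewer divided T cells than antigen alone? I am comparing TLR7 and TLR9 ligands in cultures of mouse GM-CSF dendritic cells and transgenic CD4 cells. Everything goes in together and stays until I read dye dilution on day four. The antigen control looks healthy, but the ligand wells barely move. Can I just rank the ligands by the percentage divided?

That percentage mixes stimulation with suppression. Your dendritic cells already prime well, and the ligands induce two brakes on proliferation: nitric oxide and prostaglandin E2. Inhibiting NO synthase barely helps by itself, and inhibiting cyclooxygenase helps modestly. Together, the inhibitors rescue far more than their separate effects suggest.

Repeat the assay as a two-by-two design, with or without 40 μM L-NMMA and with or without 10 μM indomethacin, present from the start. Each arm needs its own antigen-only control as the denominator. Keep antigen-free wells and a viability stain too, since TLR7 stimulation can kill T cells without antigen. Measure nitrite by Griess assay and PGE2 by ELISA on day three or four.

Then report two things per ligand: proliferation under both inhibitors, and suppression under neither, alongside mediator levels. A ligand can lead after rescue and still be the poorer adjuvant, with heavy uninhibited suppression as the warning sign. That rests on a narrow correlation, so check your order in mice about eleven days after immunisation.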